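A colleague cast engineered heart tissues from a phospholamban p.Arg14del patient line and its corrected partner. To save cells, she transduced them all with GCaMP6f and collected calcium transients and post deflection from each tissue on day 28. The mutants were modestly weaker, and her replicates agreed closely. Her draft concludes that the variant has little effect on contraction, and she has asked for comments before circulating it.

The conclusion is premature, because the sensor may have partly treated the disease. Weeks of calcium buffering by GCaMP6f can strengthen phospholamban-mutant tissue and slightly weaken controls, potentially concealing over half the deficit. Close replicates would all share that bias. Its size is uncertain across patient backgrounds, so she must measure it.

She should split fresh batches of both lines into untransduced, empty-vector and sensor groups, and report 1 − (mean mutant force / mean control force) from untransduced tissues. Comparing sensor with empty vector reveals what GCaMP6f does to each genotype.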